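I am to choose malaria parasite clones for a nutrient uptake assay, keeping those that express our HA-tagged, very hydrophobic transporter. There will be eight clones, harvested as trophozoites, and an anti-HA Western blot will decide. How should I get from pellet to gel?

Any recipe I borrow will include some warming, after which I'll treat the sample as representing the cells. But components tolerate heat unequally, and a delicate one can drop out unnoticed. Heat-treated plasma still feeds mosquitoes, for instance, yet can fail to raise their resident Wolbachia's transcripts as unheated plasma does.

My delicate component could be the transporter, in which case I'd discard good clones. Even 37°C, the usual substitute for boiling, can erase such a protein's band while other multipass proteins blot normally, probably through aggregation. How often is unknown.

So I'll digest the washed pellets with DNase I, add an equal volume of room-temperature 2× Laemmli buffer, and split each lysate. Half gets 45 minutes at room temperature, and half at 37°C. Both go on the first blot, beside untagged controls, before I reject any clone.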